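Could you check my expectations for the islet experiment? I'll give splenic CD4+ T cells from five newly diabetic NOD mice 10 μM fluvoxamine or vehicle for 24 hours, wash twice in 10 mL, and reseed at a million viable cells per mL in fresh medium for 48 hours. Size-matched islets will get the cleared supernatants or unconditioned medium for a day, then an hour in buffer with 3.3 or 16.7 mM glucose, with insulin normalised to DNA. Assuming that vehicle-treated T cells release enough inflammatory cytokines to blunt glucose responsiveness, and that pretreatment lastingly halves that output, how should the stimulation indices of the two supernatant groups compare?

The islets should be responding to what the T cells secreted, provided little fluvoxamine comes along, since it could affect beta cells directly. How much would? If each wash leaves roughly 100 μL behind, two 10 mL washes take 10 μM to about 1 nM before reseeding. The drug also accumulates in cells, but a million T cells occupy only about 0.2 μL. Even a hundredfold accumulation, all retained through washing and then released, would give roughly 0.2 μM, a fiftieth of the treatment dose. That is unlikely to rival halving the cytokines, and the secretion assay itself is in fresh buffer.

Reseeding equal viable numbers keeps the supernatants comparable. On your assumptions, vehicle supernatant will blunt secretion at 16.7 mM glucose and may raise basal release at 3.3 mM, lowering the ratio. Half the cytokine load should do less harm, though not necessarily half as much.

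So expect a higher stimulation index with supernatant from fluvoxamine-pretreated cells than from vehicle-treated cells, probably still somewhat below that with unconditioned medium.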